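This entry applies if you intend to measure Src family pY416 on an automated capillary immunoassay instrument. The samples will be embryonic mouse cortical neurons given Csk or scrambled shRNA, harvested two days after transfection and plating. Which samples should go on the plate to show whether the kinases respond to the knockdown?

Load a surface pull-down and its input from every culture. Lysate alone can look falsely negative, because Csk depletion scarcely alters total pY416 while enlarging the portion associated with surface proteins.

Biotinylate the intact neurons in the cold, quench, and extract with Triton X-100 and phosphatase inhibitors. Omit SDS during extraction to preserve kinase attachment. Retain some input, collect the remainder on streptavidin beads, then wash and elute. Match labeling, capture and loaded proportions across cultures. Measure pY416 in one run, and compare both peak areas and their pull-down-to-input ratio against the scrambled control.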